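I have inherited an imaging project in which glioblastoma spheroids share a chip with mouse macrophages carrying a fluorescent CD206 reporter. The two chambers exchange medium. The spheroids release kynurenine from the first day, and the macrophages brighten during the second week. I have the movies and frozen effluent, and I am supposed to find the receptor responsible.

My first thought is the aryl hydrocarbon receptor, but why would the signal take so long? The pathway could be split between chambers, with the tumor supplying kynurenine and the macrophages making quinolinate. A receptor antagonist alone would not tell me which molecule acts.

I need to separate the cell types, feed each labeled kynurenine, and look for labeled quinolinate by mass spectrometry. The frozen effluent can show me when it accumulates.

The experiment that matters most uses macrophage-only chips. I will give control and kynureninase-knockout cells vehicle, kynurenine or equimolar quinolinate, and confirm that the knockout lowers quinolinate production. If conversion is required, knockout cells should stay dim with kynurenine yet brighten with quinolinate. I can then repeat this with spheroid-conditioned medium. If kynurenine still works, I will pursue direct signaling or another branch.

Only after a rescue will I test NMDA receptors, Foxo1 loss and PPARγ. That receptor assignment depends mostly on drugs, so I want a knockdown before trusting it on our chips.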